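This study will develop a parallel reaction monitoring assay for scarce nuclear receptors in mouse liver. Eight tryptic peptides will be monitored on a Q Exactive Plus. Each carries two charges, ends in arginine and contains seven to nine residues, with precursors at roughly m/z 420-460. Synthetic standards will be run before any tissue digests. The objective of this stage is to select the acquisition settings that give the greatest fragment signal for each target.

Conventional optimization searches near the value converted from normalized collision energy 27, about 21, and misses the usual optimum for such peptides at a direct energy of 10-12. The gap could reflect either excessive breakdown of easily cleaved peptides or an instrument scale that departs from the conversion, with neither clearly favored.

We will begin at the direct minimum of 10 and add 2 per injection until fragment signal clearly declines. Each peptide will be acquired at its best setting, with maxima at 10 reported as lying at the instrument limit.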